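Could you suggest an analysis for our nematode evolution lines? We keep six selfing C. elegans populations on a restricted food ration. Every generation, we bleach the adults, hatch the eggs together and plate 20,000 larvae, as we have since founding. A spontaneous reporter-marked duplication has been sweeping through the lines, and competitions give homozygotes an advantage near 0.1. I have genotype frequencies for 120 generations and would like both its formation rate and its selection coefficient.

Use an ordinary Wright–Fisher model with selfing. An advantage that large would concern me in a chemostat, where overlapping generations, nutrient-dependent growth and start-up depart from the model and the inferred rate can come out severalfold high. Your bleaching replaces the whole population at once, with a fixed census from the outset, so you have the life cycle the model assumes.

1. Count each bleach as one generation, beginning at founding.
2. Choose an effective size that allows for selfing and unequal brood sizes.
3. Track noncarriers, heterozygotes and homozygotes through mutation, selfing, selection and random sampling. Allow for other beneficial mutations, and add the sampling error from scoring worms.
4. Infer the rate and selection coefficient for each line under broad log-uniform priors.
5. Compare predicted and observed frequencies, then see whether changing dominance, effective size or competing mutations shifts the answer.
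6. Check the fitted advantage against your competitions, remembering that they speak only to fitness.

Give the resulting estimates and credible intervals unadjusted. Your design calls for neither a chemostat simulator nor a correction factor.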